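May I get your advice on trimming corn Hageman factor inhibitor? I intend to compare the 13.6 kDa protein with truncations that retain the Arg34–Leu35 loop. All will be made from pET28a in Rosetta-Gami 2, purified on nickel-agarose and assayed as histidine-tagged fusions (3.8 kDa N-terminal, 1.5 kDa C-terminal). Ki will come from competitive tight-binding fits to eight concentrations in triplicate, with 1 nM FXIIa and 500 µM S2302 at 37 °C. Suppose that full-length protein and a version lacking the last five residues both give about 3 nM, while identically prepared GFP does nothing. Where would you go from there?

Inactive GFP shows that the tags and host contaminants do not themselves inhibit FXIIa, but it cannot show that the tags leave the inhibitor unaffected. Serious obstruction or misfolding would weaken inhibition, however, and 3 nM is already in the low-nanomolar range expected of the native corn protein. There is little room for a large penalty, and a modest shared one should cancel. The C-terminal tag does move five residues closer to the core, but concealing an important deletion would require an unrelated flexible sequence to replace the lost contacts almost exactly, which is unlikely.

Equal values could also arise if both proteins simply titrated the enzyme. With a Km for S2302 of roughly 0.2 mM, substrate competition raises the apparent Ki to roughly 10 nM, well above the 1 nM enzyme. The tight-binding fit handles the remaining depletion, so a severalfold loss would be visible.

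The last five residues are therefore dispensable for FXIIa inhibition in this assay, and trimming can continue in the same tagged format. The next constructs should shorten each end separately toward the outermost cysteines, then combine the tolerated deletions. Deeper cuts should follow the disulfide map, replacing any cysteine left without its partner. A disulfide-cyclized peptide spanning Arg34–Leu35 would test whether the loop suffices without its scaffold. Any construct that loses potency should be checked for monomeric state, free thiols and retained trypsin inhibition, to distinguish misfolding from lost FXIIa contacts. The smallest potent version can then go into protease selectivity and plasma clotting assays.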